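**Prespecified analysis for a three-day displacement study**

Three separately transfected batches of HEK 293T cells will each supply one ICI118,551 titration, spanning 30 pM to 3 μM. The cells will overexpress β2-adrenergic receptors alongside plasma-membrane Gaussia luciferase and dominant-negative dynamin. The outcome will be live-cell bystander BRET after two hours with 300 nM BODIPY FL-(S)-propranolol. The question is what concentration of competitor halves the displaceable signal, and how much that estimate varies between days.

Every plate entering the analysis will have spent its two-hour incubation on ice. At room temperature, low concentrations of this inverse agonist increase BRET in these cells although internalization is blocked. A competition model allows only a decrease, and averaging over days would not remove a systematic rise. Cold incubation restores one-site behaviour.

Plates will then receive 5 μM native coelenterazine and be read at 27 °C with 480/20 and 530/20 nm filters. Each well's 530/480 ratio, R, will be converted to Y = 100 × (R − R0)/(RT − R0), where R0 and RT are that plate's mean tracer-free and tracer-only ratios.

For each day, we will fit Y = Bottom + (Top − Bottom)/(1 + C/IC50), with C the competitor concentration. We anticipate a midpoint close to 10 nM. Because cooling alters kinetics and affinity, the estimate will apply to these assay conditions.

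The primary result will be the geometric mean and range of the three IC50 values, reported as measured against 300 nM tracer after two hours on ice.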